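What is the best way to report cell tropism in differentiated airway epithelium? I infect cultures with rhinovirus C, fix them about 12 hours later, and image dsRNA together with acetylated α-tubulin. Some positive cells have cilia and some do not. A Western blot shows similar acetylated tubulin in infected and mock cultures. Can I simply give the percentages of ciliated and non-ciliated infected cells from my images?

Those percentages would probably understate the ciliated share. At that time point, infected ciliated cells may have lost their apical tuft while still expressing FOXJ1. Your blot cannot exclude this, because the tubulin redistributes with little change in amount.

Repeat the staining with FOXJ1 and a nuclear dye, taking thresholds from donor-matched mocks. In full-depth stacks spaced no more than 1 µm apart, find the nucleus belonging to each dsRNA signal, and set untraceable cells aside. A FOXJ1-positive nucleus makes the cell ciliated, whatever its surface looks like. Treat tubulin as a second readout, graded apical, dispersed or absent. Reserve "non-ciliated" for cells missing both FOXJ1 and a tuft, and flag obviously tufted FOXJ1-negative cells while counting them as ciliated. Report ciliated infected cells over all scorable infected cells per donor, alongside the tuft-only figure.

Support is limited and other groups' results vary, so check your own cultures. If FOXJ1-positive cells lack tufts more often when infected than in uninfected neighbors or mocks, damage is a likelier explanation than immaturity.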